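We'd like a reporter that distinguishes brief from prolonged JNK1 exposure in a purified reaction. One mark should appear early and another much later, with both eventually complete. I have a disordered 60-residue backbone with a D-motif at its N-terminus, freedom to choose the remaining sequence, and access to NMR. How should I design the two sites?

You need one anchored enzyme to work at two speeds on the same chain. The obvious control is distance, since tethering raises a target's local concentration. But a flexible chain can deliver targets over a broad stretch at similar rates, so added length may buy little delay. If you simply put one copy of a site near the motif and another farther along, expect both marks to rise together. Brief and prolonged exposures would then give little of the contrast you want.

Build the delay into the sequence. With JNK1, acceptor and flanks largely determine the order at about 13 to 43 residues downstream of the D-motif. Put a serine-proline early site and a threonine-proline late site in that stretch, say at 20 and 35. Give them matching flanks, because favourable neighbours can let a threonine overtake a serine. Don't slow the late site by putting it upstream, where reaction is so suppressed that it may never finish.

This hasn't held uniformly in other labs, so calibrate the reporter by time-resolved NMR. Fit p(t) = 1 − exp(−kt) to each site and measure the rate ratio. A tenfold ratio leaves the late mark at 21% when the early one reaches 90%, whereas a twofold ratio leaves it at 68%. Follow the reaction to at least 3/k_slow to confirm about 95% completion.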